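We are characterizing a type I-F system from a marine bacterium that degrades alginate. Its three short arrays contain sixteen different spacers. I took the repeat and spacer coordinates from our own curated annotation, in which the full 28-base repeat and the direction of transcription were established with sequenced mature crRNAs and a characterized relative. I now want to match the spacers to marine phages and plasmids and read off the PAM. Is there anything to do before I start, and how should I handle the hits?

You can go straight to the search. The worry with short arrays applies when software alone has drawn the boundaries. It may stop the repeat early and leave a common block on all the spacers, which inflates mismatch counts and can conceal the PAM. Your coordinates rest on a complete repeat supported by crRNA sequencing, so there is nothing to reassign, and orientation is settled too.

1. Search all sixteen spacers unchanged, and discard matches that fall within CRISPR arrays.

2. Extend partial alignments over the entire spacer before applying a mismatch limit, since local alignments can omit poorly matching ends.

3. Retrieve about ten bases on either side of each target, reading the strand that matches the spacer.

4. Collapse redundant targets so that one heavily sequenced phage does not dominate, and make a logo for each side.

For a type I system, expect the motif immediately next to the 5′ end of the protospacer. Make sure that several different spacers contribute to it, and call it a candidate until you have shown interference.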